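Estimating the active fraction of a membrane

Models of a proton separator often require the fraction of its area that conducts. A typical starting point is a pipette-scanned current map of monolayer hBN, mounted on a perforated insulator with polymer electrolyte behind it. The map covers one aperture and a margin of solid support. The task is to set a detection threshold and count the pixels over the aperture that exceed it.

The answer depends heavily on which pixels set the threshold. Using the entire margin seems natural, but a wrinkle there may form a tunnel to an aperture. Protons that cross the crystal can then reach the electrolyte, probably through water in the tunnel. Their current raises both the mean and the spread of the supposed blank, making weakly conducting membrane appear inactive.

Obtain atomic force microscopy height and adhesion maps after the polymer is applied, since coating creates wrinkles. Mark ridges a few nanometres high and follow them to any aperture, including those outside the current map. Mask ridges and rims with a border at least one meniscus wide.

From the flat support that remains, calculate the mean settled current m and standard deviation s. With transport current taken as positive, a conventional threshold is m + 3s. The active fraction is the number of aperture pixels above it divided by all properly wetted aperture pixels.

Report connected supported lines separately, and examine unconnected spots for damage. Such lines have seldom been documented, so check each sample by overlaying current on height.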